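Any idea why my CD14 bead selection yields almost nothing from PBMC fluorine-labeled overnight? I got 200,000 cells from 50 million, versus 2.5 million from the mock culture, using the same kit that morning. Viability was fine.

My best bet is that most monocytes were gone, or low in CD14, before you added the beads. Overnight fluorine labeling can cut the CD14+ fraction roughly tenfold, which fits your yields. The cause is uncertain, but loaded monocytes may stick to the flask or internalize CD14, and could also clump or die. Overall viability would still look fine because it mostly reflects lymphocytes, and your mock yield clears the kit.

The quickest test is to stain both cultures before selection, plus their flow-throughs, for CD14, CD33, HLA-DR and viability. Add counting beads and open the scatter gate, since loaded monocytes can have very high side scatter. Look at the emptied flasks under the microscope too.

- If many cells remain on the labeled flask, the problem is adhesion. Try cold PBS containing 2 to 5 mM EDTA for 15 minutes, scrape gently if needed, and stain what comes off. Use low-attachment plastic, but check recovery, since the loss can persist even with scraping.
- If monocytes are missing from both flask and suspension, suspect death or clumping. Try a half and a quarter of the dose, and a 4 hour incubation. Include serum if the labeling protocol allows, and treat clumps with DNase before adding EDTA or filtering.
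- If you remove free tracer on a density gradient, check the pellet, because loaded cells can be dense enough to sink through. Plain washes at 300 g for 10 minutes avoid this.
- If the flow-through contains CD33-bright cells with little CD14, the monocytes have internalized, downregulated or shed your target. Check the tracer for endotoxin and switch to a pan-monocyte negative selection kit.

If you simply need labeled monocytes, I'd pilot selecting from fresh PBMC first and labeling afterward in low-attachment plates, at about one million cells per mL. Fifty million fresh PBMC typically give 5 to 10 million monocytes, and any later loss becomes easy to see. Keep a mock alongside and measure fluorine per cell, so you know a gentler dose still gives enough signal.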